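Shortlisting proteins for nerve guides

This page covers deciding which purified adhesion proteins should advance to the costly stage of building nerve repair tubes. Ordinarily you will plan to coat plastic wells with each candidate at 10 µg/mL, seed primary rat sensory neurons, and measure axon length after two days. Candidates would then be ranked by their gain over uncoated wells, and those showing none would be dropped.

That ranking can eliminate a usable protein. In sparse, one-day, serum-free embryonic chick sensory cultures, the adhesion protein ALCAM gives no length gain over bare glass, yet supports axons when tethered on a nonstick background. Whether rat neurons on plastic share this behaviour is unsettled, and laboratories' results differ, so check before cutting candidates.

1. Plate on bare plastic and on any underlayer alone, to measure growth without a candidate.
2. Include laminin, to show that the neurons can respond.
3. Dilute each candidate to well below 1 µg/mL, since one concentration cannot reveal dose dependence.
4. Accept the ordinary result where a candidate clearly differs from its blank and follows dose. If blanks are empty and only laminin works, examine the candidates' binding and activity.
5. Where blanks match or beat a candidate and dose matters little, confirm binding, since the coating could have failed.
6. Next try tethering that candidate on a surface blocked with polyethylene glycol. The protein-free control, including any linker, must stay empty for both days so that growth can be attributed to the protein.
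7. Keep candidates that support axons there on the shortlist, even if those axons are no longer than on plastic.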